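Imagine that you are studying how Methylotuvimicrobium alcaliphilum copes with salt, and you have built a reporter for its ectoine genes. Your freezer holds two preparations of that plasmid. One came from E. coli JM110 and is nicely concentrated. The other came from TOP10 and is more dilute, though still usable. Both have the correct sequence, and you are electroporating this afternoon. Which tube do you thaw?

Look at the host names. TOP10 methylates DNA with both Dam and Dcm, while JM110 does neither, so thaw the TOP10 tube. You may have learned that unmethylated DNA transforms better, but in this species, DNA missing even just Dcm marks can leave your plates bare. The evidence is limited, so test equal amounts of both if you have spare cells. And if your reporter is an IncP vector, remember that the wild type's own plasmid may hinder it separately, even if you deliver it by conjugation.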